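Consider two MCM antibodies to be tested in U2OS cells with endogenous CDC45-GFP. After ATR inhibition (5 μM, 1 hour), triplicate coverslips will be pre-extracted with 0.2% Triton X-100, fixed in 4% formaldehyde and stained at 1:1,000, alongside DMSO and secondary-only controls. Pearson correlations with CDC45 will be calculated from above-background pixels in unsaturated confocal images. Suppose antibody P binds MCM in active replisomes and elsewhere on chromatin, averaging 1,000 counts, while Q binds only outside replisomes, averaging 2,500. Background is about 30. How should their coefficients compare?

The first thing to check is whether Q could score higher simply by being 2.5 times brighter. Pearson's coefficient subtracts each channel's mean and divides by its standard deviation, so multiplying the intensities by a constant leaves it unchanged. Brightness matters only indirectly, through noise, clipping or which pixels pass the threshold. Your images are unsaturated, and the signals are roughly 33 and 83 times background. P would need to be dim enough for noise to rival its real spatial variation before Q gained much, which is unlikely at these levels.

A more relevant concern is that the two MCM pools overlap optically. A confocal spot a couple of hundred nanometres across contains both replisomes and nearby inactive MCMs, and both channels are low in chromatin-poor regions. Q can therefore correlate positively with CDC45 without binding a single replisome. Inactive MCMs are also normally in large excess, which dilutes the replisome contribution to P. To erase the difference, however, that contribution would have to be negligible, or the two pools would have to be distributed almost identically. ATR inhibition fires dormant origins and increases the active fraction, pre-extraction removes soluble protein, and inactive MCMs are cleared from DNA as it replicates. These all favour a distinguishable pattern, so the overlap should affect the size of the gap more than its direction.

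I would expect P to give the higher coefficient in CDC45-positive S-phase nuclei, because part of its signal comes from the same complexes as the GFP. Its value should remain well below one, while Q should be lower, whether weakly positive, near zero or negative. The gap will probably be clearer after ATR inhibition than in DMSO. The mean counts cannot predict the exact coefficients, and Q's greater brightness should not reverse the ranking.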